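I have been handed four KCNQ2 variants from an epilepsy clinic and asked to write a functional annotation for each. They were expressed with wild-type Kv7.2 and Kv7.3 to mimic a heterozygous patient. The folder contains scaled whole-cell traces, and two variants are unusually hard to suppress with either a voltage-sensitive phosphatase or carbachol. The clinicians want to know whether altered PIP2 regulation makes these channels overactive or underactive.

Above all, I need absolute current densities with and without PIP5K, the kinase that raises PIP2. A channel that is hard to suppress can still be short of lipid at rest, and scaling would have erased that deficit. Slow exchange in both directions could explain both existing assays, so I risk calling an underactive variant overactive.

I will fix the channel DNA amounts and subunit ratio, record at +40 mV, and divide by capacitance. Activation midpoints will not do, since they may shift equally in variant and control. For each construct, F is the mean density with kinase divided by the mean without it. My reference must be the wild-type heteromer, because Kv7.2 homomers already have a large F. I will bootstrap differences in F and accept ties where they are unresolved.

Next I will check surface expression and how complete the rescue is, with a pore mutant as a control. A small current restored to wild-type size supports an increased PIP2 requirement. Partial rescues go on another list, since very weak binding, conduction, coupling or trafficking could be responsible.

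In separate cells carrying the phosphatase, I will apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. I will read half-times for decay and recovery, as either may be sigmoidal.

Then I can interpret them together. High F with quick decay supports lower apparent affinity. Low F with robust basal current and slow decay supports higher affinity. High F with slow decay and slow recovery suggests a greater requirement plus altered kinetics. I will not turn the rates into a dissociation constant, which could point the wrong way.

The precedent for that last pattern involves just one residue, and rescue cannot tell binding from gating. Any annotation that matters clinically gets a diC8-PIP2 concentration-response curve in excised patches.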